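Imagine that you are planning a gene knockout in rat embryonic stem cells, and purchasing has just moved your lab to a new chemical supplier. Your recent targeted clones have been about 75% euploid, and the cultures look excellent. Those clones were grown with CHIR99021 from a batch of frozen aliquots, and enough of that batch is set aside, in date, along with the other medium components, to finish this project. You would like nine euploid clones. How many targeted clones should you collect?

Divide nine by 0.75 and you get twelve, on average, so collect a few extra for bad luck. When would that calculation mislead you? It could if the cells met CHIR99021 from a different supplier, which can double aneuploidy within a week while they appear perfectly well. Then you would first split a culture between the products and compare karyotypes. But these cells will receive the very batch behind your 75%. The purchasing change never reaches the dish. Use your recent rate, and karyotype the chosen clones before injection as always.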